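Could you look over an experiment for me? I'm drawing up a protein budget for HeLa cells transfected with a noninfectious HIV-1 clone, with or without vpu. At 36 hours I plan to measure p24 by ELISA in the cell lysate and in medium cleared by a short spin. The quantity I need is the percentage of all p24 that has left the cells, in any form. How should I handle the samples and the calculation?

Your cleared medium is the right sample, because you are counting p24 in any form. The ELISA detects both free and particle-associated antigen, and both belong in your budget.

Extra work is needed when someone wants a fold change in particles, since the Vpu effect in HeLa cells can look much larger in pellets than in medium. Labs vary on this, so for such a claim you would check input, pellet and remainder in your own system. Whatever causes that gap, using only a pellet here would leave out protein that you mean to count.

Record the volume of each medium, clear it at 800 g for 8 minutes, and lyse the corresponding cells in a known volume. Assay both in matched buffer, within the standard curve, and multiply concentration by volume to obtain amounts. Then calculate 100 × medium p24 / (medium p24 + cell-associated p24) for each culture. Compare the totals to see whether production was similar, and report the result as the percentage of p24 antigen released.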